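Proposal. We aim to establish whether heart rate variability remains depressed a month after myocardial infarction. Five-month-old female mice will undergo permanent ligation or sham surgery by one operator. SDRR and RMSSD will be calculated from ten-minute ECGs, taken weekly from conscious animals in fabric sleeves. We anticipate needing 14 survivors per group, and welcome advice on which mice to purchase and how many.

Review. This aim assumes that the healthy animal, measured in this way, gives a value high enough to be depressed. Where the subject and the procedure combine to hold a readout near its floor, real damage produces almost no further change.

The sleeves are restraint, and the default purchase would be C57BL/6. Restrained mice of that background have rapid, very even heartbeats, probably reflecting sympathetic predominance, and substantial infarcts can fail to lower either index. Matching values at one month could then be mistaken for recovery, or for an absence of harm.

Please specify that the strain will be selected on baseline variability in these sleeves. The leading candidate is a C57BL/6 × 129 F1 hybrid, in which values can be three to four times higher initially and fall by 60–80% after infarction. The literature is inconsistent, so include a preoperative pilot against a few C57BL/6 mice, with a severalfold difference as the condition for proceeding. Recalculate group size from its spread, assuming a less dramatic fall. The budget should also cover the death of about half the infarcted hybrids: if 14 survivors remains the target, request 28 females for ligation in addition to the shams.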